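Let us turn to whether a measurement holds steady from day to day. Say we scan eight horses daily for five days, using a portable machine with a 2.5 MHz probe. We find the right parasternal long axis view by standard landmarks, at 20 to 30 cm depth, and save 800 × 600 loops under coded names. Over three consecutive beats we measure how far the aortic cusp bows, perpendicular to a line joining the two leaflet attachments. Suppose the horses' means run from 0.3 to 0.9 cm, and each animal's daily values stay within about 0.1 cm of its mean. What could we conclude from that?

The useful comparison is between how much one horse varies and how much the horses differ. Daily values within about 0.1 cm of each animal's mean imply a within-horse standard deviation of roughly 0.05 to 0.07 cm. Means spread fairly evenly from 0.3 to 0.9 cm imply a between-horse standard deviation of roughly 0.2 cm, giving an intraclass correlation near 0.9.

I would check whether the image is too coarse for so small a distance, since coarse rounding could make readings look steady. With 20 to 30 cm displayed over at most 600 pixels, each pixel covers roughly 0.3 to 0.6 mm. The bowing therefore spans about five pixels at worst and usually ten or more. Pixels would need to be a few millimetres wide to hide the variation or blur the differences between horses. The beam is broader than a pixel, but a bright cusp can be located more finely than its blurred width, and any resulting scatter is already included in your 0.1 cm.

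The imaging plane also deserves thought, because an oblique cut through a curved cusp can exaggerate its bowing. However, you find the view afresh each day, so inconsistent positioning is part of what you tested, and it evidently adds little. A consistent offset could remain, which would affect the absolute depth of bowing without undermining its repeatability.

You could conclude that the measurement has good day-to-day repeatability over five days with this machine and protocol, and readily separates horses with slight bowing from those with marked bowing. As a rough guide, a change of more than about 0.2 cm between two examinations would exceed ordinary variation, although that is a sizeable fraction of the smallest values. Agreement between operators and the clinical significance of the bowing are separate questions.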